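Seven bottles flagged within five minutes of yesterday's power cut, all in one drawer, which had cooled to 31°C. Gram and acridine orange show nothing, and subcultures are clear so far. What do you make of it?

These are almost certainly false flags caused by the power cut. Temperature changes shift the sensor readings, and the algorithm can mistake that shift, or a jump on restarting, for growth. Seven simultaneous flags in one cooled drawer, with both stains negative, fit that well.

Check the curves against the temperature log. A shared step at the outage supports an artefact, while a sustained, accelerating rise suggests that bottle is also growing something.

Once the drawer is stable at about 35°C, confirmed with an independent thermometer, reload the bottles to finish their usual five days. Use another drawer if there is any doubt, and follow the manufacturer's re-entry procedure so that they are monitored again. If they have been out beyond the permitted time, incubate them offline, inspect daily and subculture at the end.

Keep the plates for 48 to 72 hours, including chocolate in CO2, and anaerobic plates for five days. Restain and subculture any bottle that flags again. Leave the reports as no growth to date, and correct any positive alerts that went out automatically.

Record the incident, and check the unflagged bottles for gaps in monitoring, as a long gap may require subculture. If only this drawer cooled or it was slow to recover, have its heater and seal checked, along with the backup power.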